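Four weeks after dosing, a morpholino, which makes cells omit an RNA segment, can still be gaining effect in lab-grown retina, possibly because it penetrates slowly. Judged within days, as in flat cultures, it seems ineffective.

An enzyme refolded with a chaperone can need ten minutes or more to reach full speed, because the chaperone recaptures subunits before they assemble. Initial rates then understate recovery. Both measurements mistake a late start for lack of ability.

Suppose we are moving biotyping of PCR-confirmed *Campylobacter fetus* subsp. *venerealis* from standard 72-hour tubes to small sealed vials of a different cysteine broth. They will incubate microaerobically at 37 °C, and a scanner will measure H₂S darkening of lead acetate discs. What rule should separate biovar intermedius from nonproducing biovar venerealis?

Any rule needs an endpoint, and an inherited one may fall before slower cases respond.

| Case | Early look | False verdict |
|---|---|---|
| Retina | First days | Useless morpholino |
| Enzyme | Initial rate | Failed refolding |
| Vial | 72 hours | Biovar venerealis |

With conventional strips, a 72-hour negative cannot establish venerealis: about a fifth of intermedius isolates are still blank, though most of them darken by day five. For the new vials, similar delay is only a suspicion.

Scan at both times, include an uninoculated vial, and leave early negatives unassigned. Resolve persistent negatives by L-cysteine transporter PCR (intermedius 714 bp, venerealis 310 bp). Initially, compare every vial with PCR to learn how many producers each scan misses.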